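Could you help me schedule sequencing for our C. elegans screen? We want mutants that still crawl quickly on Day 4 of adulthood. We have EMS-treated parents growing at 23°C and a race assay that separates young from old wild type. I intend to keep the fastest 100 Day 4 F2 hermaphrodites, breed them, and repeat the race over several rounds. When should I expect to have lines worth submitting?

That depends on getting offspring from your winners, which will have few self-sperm left. Mating helps, and an earlier FUdR pulse can raise the yield further. In every round, apply 25 µM FUdR between 48 and 72 hours after bleaching, then move the animals to seeded plates without drug. Race them at 144 hours and cross the winners with young, unmutagenized males. Support for the pulse is thin, so pilot it against mating alone in wild type. Book sequencing once the population clearly beats age-matched controls and individual lines pass retesting.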